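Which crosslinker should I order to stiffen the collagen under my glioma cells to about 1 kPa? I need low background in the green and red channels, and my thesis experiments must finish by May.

Order EDC hydrochloride and NHS, plus MES for the buffer. They join collagen's own side chains without leaving a fluorescent bridge, so background stays low in both channels. They're also inexpensive, and because your cells go on top, you can wash out the reagents before seeding.

Start with type I collagen at 3 to 4 mg/mL, neutralised and set at 37 °C for an hour or two. Rinse in 50 mM MES at pH 5.5 to 6, then cover with freshly dissolved EDC/NHS in that buffer for two hours at room temperature. Try 5, 20 and 50 mM EDC, each with half as much NHS, alongside an untreated gel. Avoid Tris, glycine and acetate, which compete in the reaction. Wash at least five times in sterile PBS, including once overnight, and equilibrate in medium.

If you don't need fibrils, acid-soluble tilapia collagen gives clearer gels when crosslinked directly, without neutralising. Mix it on ice with EDC/NHS in saline to 3 mg/mL, set overnight at 25 °C and wash. Try 22, 50 and 100 mM EDC to span roughly 150 to 1,500 Pa in shear. Here, use a tenth as much NHS, which keeps stiffness rising predictably with dose. These gels may need an adhesive coating.

Stiffness depends heavily on collagen source, so measure either pilot by indentation or rheometry. Check whether your 1 kPa target means Young's or shear modulus, as they differ roughly two to threefold. If the gels plateau too soft, raise collagen to about 6 mg/mL. Seed spare gels to check background and attachment, since heavy crosslinking consumes some integrin binding sites, and choose the lowest dose that reaches your target.

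I'd skip genipin, which fluoresces strongly in red, and glutaraldehyde, which gives broad autofluorescence. If the pilot isn't close within three weeks, protect your May deadline by buying collagen-coated 1 kPa polyacrylamide dishes. They offer defined stiffness and low background, and are the better choice from the outset if you don't need fibrils or invasion.

Buy enough of one collagen lot to finish the thesis. Store EDC dry at −20 °C and let it warm before opening, because moisture inactivates it.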